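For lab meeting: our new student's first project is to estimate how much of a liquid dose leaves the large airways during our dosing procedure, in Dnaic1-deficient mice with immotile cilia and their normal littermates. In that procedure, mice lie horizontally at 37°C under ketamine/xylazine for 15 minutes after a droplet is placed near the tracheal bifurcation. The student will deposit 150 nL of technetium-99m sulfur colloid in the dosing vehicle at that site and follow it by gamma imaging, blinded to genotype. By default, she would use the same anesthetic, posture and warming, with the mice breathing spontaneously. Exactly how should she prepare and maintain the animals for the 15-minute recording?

The preparation follows from the quantity wanted, which is the fraction of a dose leaving the large airways during the laboratory's own procedure. That procedure uses anesthetized, warmed, horizontal mice for 15 minutes.

The obvious concern is that ketamine/xylazine can depress breathing and mucociliary transport. This would matter in an estimate of normal clearance in awake animals, but here any depression also occurs during real dosing and belongs in the measurement. Changing the anesthetic or letting the mice wake would answer a different question.

A second concern is that liquid can move by spreading, drainage or airflow, so even mice with immotile cilia may lose label from the region, although findings on how much airflow contributes are mixed across laboratories. That would complicate a pure assay of ciliary function, but these are all real routes of dose loss, and keeping the vehicle and posture preserves them. Obstruction is unlikely, since 150 nL is small beside a tracheal volume of several microliters. Decay is also minor: a six-hour half-life gives about 3% loss over the recording, which is routinely corrected. Sulfur colloid is not appreciably absorbed in that time, so it reports physical transport of the deposited material.

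The student should therefore give the usual weight-based ketamine/xylazine dose, confirm loss of the pedal reflex, and apply eye lubricant as normal. She should place each mouse horizontally in the same orientation used for dosing, maintain it at 37°C, and leave it breathing spontaneously, without added ventilation or humidification. After depositing the droplet at the usual interval from induction, she should image immediately for 15 minutes, with routine monitoring of breathing and anesthetic depth, still blinded to genotype.

None of these concerns poses an appreciable risk of misrepresenting the dosing procedure, so she should go ahead with her default preparation in both genotypes.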